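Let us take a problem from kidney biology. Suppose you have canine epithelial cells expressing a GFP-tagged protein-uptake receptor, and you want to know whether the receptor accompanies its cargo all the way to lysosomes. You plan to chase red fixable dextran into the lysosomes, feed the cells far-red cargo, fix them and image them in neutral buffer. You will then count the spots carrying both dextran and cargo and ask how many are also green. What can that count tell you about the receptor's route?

Before you interpret any count, permeabilize a set of cells at neutral pH and stain them for LAMP-1. Your original preparation could miss receptor delivery altogether.

We know this from FcRn, tagged with EGFP on its cytosolic tail, in human HMEC-1 endothelial cells. After six hours with antibody ligand, fixed cells can show no GFP in ligand-containing dextran lysosomes, even in neutral buffer. Permeabilized cells show both GFP and ligand in LAMP-1 compartments. It isn't established for your kidney cells, but you can't assume they are exempt.

Why the difference? Perhaps fixed lysosomes stay acidic enough to quench GFP. Or perhaps GFP is digested in mature lysosomes, and LAMP-1 simply adds late endosomes where it survives. The procedure has worked, though saponin's contribution hasn't been isolated using a single marker.

Here is the recipe. Fix for 15 minutes in 3.4% paraformaldehyde, then treat for 20 minutes with 0.25 mg/mL saponin in neutral PBS, both at room temperature. Apply 10 μg/mL anti-LAMP-1 that recognizes the dog protein, followed by fluorescent secondary in 0.25 mg/mL saponin. Image in neutral buffer alongside no-cargo and untransfected controls. Call the compartments "late endosomes/lysosomes", since this marker labels both.

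If you need to speak about lysosomes specifically, take your fixed, dextran-loaded cells and photograph the same double-labelled spots before and after saponin. Hold the settings constant, subtract background, and include identically loaded no-saponin and untransfected cells. A rise beyond both controls tells you GFP was masked, without telling you what masked it, and you should then permeabilize before scoring. No change settles nothing, because digestion and recycling both leave darkness. In that event, try lysosomal protease inhibitors or earlier times, still permeabilizing.

So score delivery in the stained cells, and never assign a receptor's fate from missing green alone.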